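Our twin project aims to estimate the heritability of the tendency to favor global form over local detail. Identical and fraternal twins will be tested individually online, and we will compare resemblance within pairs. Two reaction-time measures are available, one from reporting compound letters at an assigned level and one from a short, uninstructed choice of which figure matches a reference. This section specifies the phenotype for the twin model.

Matching bias will be the provisional phenotype, since day-to-day fluctuation inflates the nonshared environment term and lowers estimated heritability. Picking the best split-half could worsen this problem: assigned-level scores are internally consistent but retest around 0.3-0.4, whereas matching may approach 0.7. As that expectation is weakly established, a subsample will repeat both tasks after a week. Before modeling, we will compare retest correlations for median correct local-minus-global times, bootstrapping twin pairs, and adopt the more repeatable score. Low matching split-halves, even corrected, are too uncertain at this length to disqualify it.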